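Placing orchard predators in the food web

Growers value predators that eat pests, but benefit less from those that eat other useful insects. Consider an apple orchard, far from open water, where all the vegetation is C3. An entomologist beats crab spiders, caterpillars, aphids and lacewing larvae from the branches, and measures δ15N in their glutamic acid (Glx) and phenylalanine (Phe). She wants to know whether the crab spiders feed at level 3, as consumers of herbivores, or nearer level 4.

The answer depends chiefly on how the final feeding link is counted. Most consumers enlarge the spacing Δ = δ15N_Glx − δ15N_Phe by roughly 7.6‰. A spider apparently enlarges it by roughly 1.9‰, perhaps because it digests externally and accumulates guanine. The conventional calculation thus loses three quarters of a level. A spider truly at 4 would score 3.25 and be mistaken for one that mostly eats pests.

Begin with the producer spacing, β = 3.4f − 8.4(1 − f), in which f is the proportion of protein derived from algae. In this orchard f should be zero, giving −8.4‰. Essential amino acid δ13C can confirm this independently.

Next, find each insect's trophic position in the conventional way:

TP = 1 + (Δ + 8.4)/7.64

Let nominal herbivores exceed 2 if they do. Forcing them to 2 by adjusting β can conceal real omnivory.

Then treat the spiders separately:

TP = 2 + (Δ + 8.4 − 1.89)/7.64

Subtracting 1.89 recovers the spacing of the average meal, and starting from 2 restores the spider's step in full. The denominator is unchanged because it describes the ordinary transfers below the spider.

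Attach an uncertainty that combines analytical error and any doubt about f with standard deviations of 1.39‰ on the spider term, 0.6‰ on the denominator and 1.6‰ on plant β. Include 0.9‰ on algal β if algae contribute.

Finally, test the spider term locally, since it rests on little evidence. Spider Δ minus the Δ of the lowest prey on the same foliage gives an imprecise upper limit, as intermediate consumers also add to it. A figure far under 7.6‰ counts against ordinary enrichment. Spiders should also stand about one level above their prey, weighted by dietary share.

The equation allows for a single spider link and reads low when spiders eat one another. It should never be extended to the lacewings or to bulk δ15N.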